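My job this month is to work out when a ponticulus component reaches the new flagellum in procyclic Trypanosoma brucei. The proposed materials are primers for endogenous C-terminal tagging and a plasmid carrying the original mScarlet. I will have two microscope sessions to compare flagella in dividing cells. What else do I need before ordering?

I need N-terminal primers too, leaving the native 3′ UTR intact. Tagging the C terminus disrupts the bias of two ponticulus proteins towards old flagella, so equal brightness in that line wouldn't establish early arrival.

I also need another plasmid. Original mScarlet matures slowly enough that both lines could agree on a false delay.

I'll compare background-corrected new-to-old intensity per unit length across growth. My N-terminal fusion isn't guaranteed innocent either, so conflicting curves will send me to electron microscopy of untagged cells. I'm ordering both primer pairs and using mNeonGreen for each.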